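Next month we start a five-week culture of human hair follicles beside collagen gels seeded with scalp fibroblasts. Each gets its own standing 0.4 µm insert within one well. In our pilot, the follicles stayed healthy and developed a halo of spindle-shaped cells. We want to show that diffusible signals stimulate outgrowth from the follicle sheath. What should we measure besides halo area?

Measure where the halo comes from. By around week three, gel fibroblasts can appear in the other insert, where they would look just like sheath outgrowth. This rests on limited imaging and not every lab sees it, so check directly.

Give the fibroblasts a stable fluorescent reporter before casting the gels, because dyes fade as cells divide. Image weekly and again before harvest rinses, against labeled gels and unexposed follicles. Report how many wells have labeled cells around the follicles, and analyze halo area both including and excluding them. Claim diffusible signaling only where separation is verified.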